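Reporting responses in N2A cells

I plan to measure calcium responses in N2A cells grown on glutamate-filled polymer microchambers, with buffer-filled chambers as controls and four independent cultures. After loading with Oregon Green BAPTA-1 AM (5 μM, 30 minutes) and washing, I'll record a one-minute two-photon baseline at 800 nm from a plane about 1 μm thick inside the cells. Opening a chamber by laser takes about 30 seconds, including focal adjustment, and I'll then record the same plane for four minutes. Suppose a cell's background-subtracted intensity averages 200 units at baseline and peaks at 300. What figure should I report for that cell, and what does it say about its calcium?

I start with the change relative to baseline, which is (300 − 200)/200, or 0.5. Background is already subtracted, so no further correction is needed there.

Could refocusing produce that rise? My section is about 1 μm thick, but an N2A cell body is roughly 10–20 μm across, with dye throughout. Missing the original plane by a micrometre should change the interior signal only modestly. A 50% increase would probably need a plane grazing the cell's edge or a visibly different cross-section. Matching outlines and a transient that decays at fixed focus would argue against that, and my buffer-filled chambers undergo the same adjustment. I consider it an unlikely explanation.

The roughly 30 seconds spent opening the chamber also matter a little. If calcium peaks before imaging resumes, I will underestimate the maximum, especially if the first frame is the brightest. That limits what I call the peak without undermining the rise.

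Finally, Oregon Green BAPTA-1 fluoresces even without calcium and saturates as calcium climbs, with a dissociation constant of roughly 0.2 μM. Intensity therefore isn't proportional to concentration.

I would report an observed peak ΔF/F₀ of 0.50, meaning a 50% fluorescence increase, or 1.5 times baseline. It indicates that the cell's free calcium rose, but it does not mean a 50% rise in calcium, and a concentration would require calibration. I would attribute the response to the chamber's contents if it clearly exceeds those in the buffer controls.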